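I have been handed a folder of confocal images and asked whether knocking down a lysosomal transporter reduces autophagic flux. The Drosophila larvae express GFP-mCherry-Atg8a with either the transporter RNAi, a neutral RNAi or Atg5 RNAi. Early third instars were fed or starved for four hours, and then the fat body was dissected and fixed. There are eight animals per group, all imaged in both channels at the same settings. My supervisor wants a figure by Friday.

What this reporter shows depends on how long it survives in the cell's degradative compartments. Usually, acid quenches GFP while mCherry persists, leaving red-only autolysosomes to count. Garland nephrocytes appear to consume it so quickly that large, scorable vesicles are missing and the red signal is undependable. There I would measure whole-cell GFP against controls and read a decrease as more autophagy, checking that direction first because labs have had mixed results.

These images are of fat body, though. That tissue forms large reporter-positive vesicles, so ordinary puncta scoring is the right choice, and I will go ahead with it.

1. I will code the filenames so that I cannot see genotype or feeding condition.
2. I will outline the same number of cells per larva, choosing them by a fixed rule in a plane through the nucleus.
3. I will subtract background, set one intensity threshold and minimum spot size per channel, and apply them to every image.
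4. I will count spots with both colors as autophagosomes or other unacidified structures, and red-only spots as autolysosomes.
5. I will divide each count by cell area and calculate red-only fraction = red-only puncta / all red puncta.
6. I will average within each larva, decode the files, and compare genotypes within each feeding condition, with eight replicates per group.

Starvation should increase red-only puncta in the neutral control, and Atg5 RNAi should suppress that response. If both hold, I can interpret the transporter knockdown. Fewer puncta of both kinds would suggest reduced autophagosome formation. A buildup of double-positive puncta with a smaller red-only fraction would point to impaired fusion or acidification.

Friday's figure will show both puncta classes, with one point per animal, beside representative images.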